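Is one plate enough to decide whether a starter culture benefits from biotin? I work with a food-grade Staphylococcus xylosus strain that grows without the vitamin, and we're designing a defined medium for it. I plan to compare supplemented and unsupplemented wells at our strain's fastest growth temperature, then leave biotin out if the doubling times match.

Testing at the optimum is the standard choice, but it can hide a benefit that appears elsewhere. Wild-type S. aureus JE2 in biotin-depleted Tris minimal succinate gains no detectable speed from 4 nM biotin at its 37°C optimum. At 30°C, that dose brings its doubling time down by a third or so. Findings aren't uniform across labs, and carryover to S. xylosus is unproven, so treat cooling as a starting point and check your own culture.

First clear background biotin. Stir autoclaved medium with 0.01% (v/v) streptavidin agarose for at least 18 hours at 4°C, and remove the beads with a sterile 0.2 µm filter before supplementing. Wash an overnight culture once and dilute it to OD600 0.0001.

Use that suspension for two plates, each with triplicate wells at 0 and 4 nM biotin. Shake one at your optimum and the other several degrees below it, reading every 15 minutes for up to 40 hours. If only the cooler plate shows faster doubling with biotin, keep the vitamin for cultures grown at that temperature.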